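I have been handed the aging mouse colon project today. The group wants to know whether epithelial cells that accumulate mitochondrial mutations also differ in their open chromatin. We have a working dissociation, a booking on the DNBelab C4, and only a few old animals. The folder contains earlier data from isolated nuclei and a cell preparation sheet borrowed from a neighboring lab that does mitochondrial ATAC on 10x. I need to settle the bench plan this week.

I will fix whole cells in cold absolute methanol in place of the sheet's formaldehyde. On C4, formaldehyde can leave mitochondrial fragments at under a fifth of the library, whereas methanol can bring them to half or more and sharpen transcription start site enrichment. Crosslinks may get in the polymerase's way after encapsulation, though that is unproven. Our old nuclei method will not serve either, as it throws most mitochondrial DNA away.

My washed cells will go into 1 mL of precooled methanol for 10 minutes on ice. I will pellet them at 300 × g for 5 minutes at 4°C and rinse in cold PBS. They then get 10 minutes on ice in lysis buffer with 0.1% NP-40 as its only detergent, followed by three washes before tagmentation.

The support for this is narrow, and colon may behave differently. I will therefore try spare tissue first, comparing coverage and peaks with our nuclei data at matched depth, and check leakage with a human–mouse mixture. Only then will I use the old animals.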